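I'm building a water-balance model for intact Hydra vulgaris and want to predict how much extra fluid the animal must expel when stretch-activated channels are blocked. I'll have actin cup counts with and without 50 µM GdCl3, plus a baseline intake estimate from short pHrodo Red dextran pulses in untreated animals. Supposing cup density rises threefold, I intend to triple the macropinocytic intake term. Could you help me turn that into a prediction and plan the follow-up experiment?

Hold off on tripling that term, because everything downstream would inherit an increase you haven't measured. In intact Hydra, this treatment can markedly increase cups without detectably increasing vesicles labeled by a short pHrodo pulse. Cup density also depends on cup lifetime, so it cannot supply a rate for your model.

1. Enter the control intake as a provisional value for treated animals, and explore values on both sides of it. Use intact animals for that baseline, since threaded columns start with frequent cups and show no clear increase at this dose.

2. Allocate equal numbers of treated and control animals, calculated from the vesicles you need and the control yield per animal.

3. Measure cargo in both groups. Incubate for 20 minutes in about 5 µg/ml pHrodo Red dextran (10,000 MW), with or without 50 µM GdCl3. Wash in Hydra medium, anesthetize in 2% urethane, and image immediately because the anesthetic is cytotoxic. Count the puncta.

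4. Don't read an unchanged count as unchanged intake. The extra cups may never close, or they may make vesicles too new or too weakly acidified to detect. Which happens is unknown, and it matters to you because an unseen vesicle still carries water.

5. To address that, let the drug act first, then pulse both groups with pH-insensitive dextran, preferably alongside pHrodo in a different color. Score cups, vesicles and total internalized signal after washing and again after a short chase.

6. If a gain emerges only with the insensitive dye or the chase, try changing the tracer or timing of your intake assay first, and confirm the gain in independent batches.

7. Estimate treated intake as baseline intake multiplied by the treated-to-control ratio of background-corrected, pH-insensitive internal signal. Use matched pulses and imaging settings, and carry the ratio's uncertainty into the model.

Predict extra fluid expulsion from this route only if that ratio is repeatably above one. Otherwise, report more cups with no demonstrated increase in intake.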